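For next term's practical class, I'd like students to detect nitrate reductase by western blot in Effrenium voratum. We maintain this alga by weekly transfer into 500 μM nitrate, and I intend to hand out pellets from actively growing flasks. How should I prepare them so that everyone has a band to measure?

Rehearse first. Its relatives Breviolum minutum SSB01 and Symbiodinium microadriaticum RSStyP-A give poor bands on that schedule and dependable ones after starvation and refeeding. Effrenium might behave differently.

Halve three cultures. Maintain one set normally, and give the other four nitrogen-free days, then 500 μM nitrate, illuminated and without ammonium. Harvest both three and six hours later. Blot equal protein with purified plant enzyme and cytochrome f controls.

If both sets are blank, examine the blot, extraction, antibody and induction. If routine cells repeatedly show clear bands near 110 kDa, use them. If only refed cells do, hand those out.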